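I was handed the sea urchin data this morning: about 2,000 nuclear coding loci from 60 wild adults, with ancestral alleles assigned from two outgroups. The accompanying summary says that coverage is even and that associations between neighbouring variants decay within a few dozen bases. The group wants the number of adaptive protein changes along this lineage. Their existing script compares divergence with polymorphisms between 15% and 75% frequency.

Do I need the variants above 75%? I would if these sites were inherited as one block. Sweeps could then haul slightly damaging alleles to fixation, and trimming the commonest variants would erase the evidence and exaggerate adaptation. But associations here vanish within dozens of bases, so recombination is plentiful and that concern does not apply.

I'll run the script unchanged. It takes non-synonymous divergence and subtracts synonymous divergence × PA/(PS + 1), with PA and PS being the non-synonymous and synonymous polymorphism counts at 15–75%.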